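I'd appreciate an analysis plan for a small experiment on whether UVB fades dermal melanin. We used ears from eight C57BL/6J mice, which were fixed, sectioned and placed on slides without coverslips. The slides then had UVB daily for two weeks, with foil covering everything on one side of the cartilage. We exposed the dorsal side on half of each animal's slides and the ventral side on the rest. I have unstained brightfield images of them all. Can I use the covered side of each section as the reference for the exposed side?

A quick comparison between faces would overstate the dermal response if these doses had been given to living mice. In that setting, the shaded dermis can lose melanin while the exposed dermis gains it, and each face and their sum must be judged against sham animals.

Your tissue was fixed and cut before it ever went under the lamp. It cannot mount a biological response, so exposing one side cannot lower the pigment beneath the foil. The covered side is a valid reference, and it shares the exposed side's section thickness, processing and storage. Go ahead as you proposed.

1. Confirm that all images used the same illumination and camera settings, and correct them against a blank field. Exclude folds, tears and sections where the foil slipped.

2. Have someone code the images. Outline the dermis on both sides, omitting hair follicles and an equal narrow margin on either side of the foil's edge.

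3. Convert each pixel to optical density, using OD = −log10(I/I0), where I0 is the blank intensity. Subtract the background of nearby unpigmented tissue.

4. Sum the optical density in each outline and divide by ear length. This suits a fading experiment, because granules can become paler while occupying the same area.

5. Calculate ln(exposed/covered) for every section.

6. Within each mouse, average the dorsal-exposed sections and the ventral-exposed sections separately, and then take the mean of those two values. Take particular care here, because equal weighting is what cancels the natural difference between faces.

7. From the eight animal values, calculate the mean m and standard deviation s. The fraction of signal remaining is exp(m), with a 95% confidence interval of exp(m ± 2.36s/√8).

Report the percentage of fading as 100 × (1 − exp(m)). An interval for the remaining fraction that lies wholly below one supports fading under your exposure conditions.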